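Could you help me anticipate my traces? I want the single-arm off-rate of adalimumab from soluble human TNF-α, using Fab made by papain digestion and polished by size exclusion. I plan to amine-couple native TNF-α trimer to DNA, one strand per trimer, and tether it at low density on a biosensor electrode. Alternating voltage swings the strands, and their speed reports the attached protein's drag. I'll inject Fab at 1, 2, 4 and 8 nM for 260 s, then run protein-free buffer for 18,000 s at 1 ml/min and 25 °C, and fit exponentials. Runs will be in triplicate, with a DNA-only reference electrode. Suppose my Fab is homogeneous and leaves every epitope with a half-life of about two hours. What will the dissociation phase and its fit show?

The signal follows the drag of everything attached to the DNA. If Fab could leave only by releasing its epitope, a two-hour half-life would give one exponential at 9.6 × 10⁻⁵ s⁻¹, with about 18% remaining after 18,000 s. Released Fab could rebind, but low density and fast flow should make that minor.

There is another exit, however. One strand anchors only one subunit, and the other two are held noncovalently. TNF-α trimers dissociate at low concentration, roughly over minutes to tens of minutes, and the wash removes subunits before they can return. Each departing subunit takes away its own drag and that of any attached Fab, eventually leaving a tethered monomer. The DNA-only reference cannot subtract this loss.

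For shedding to be negligible, Fab would have to hold the trimer together for much longer than two hours. Adalimumab's epitope spans adjacent subunits, so some stabilisation is possible, but that much cannot be assumed for a monovalent Fab. These short, low-nanomolar injections will also leave many sites empty.

The likeliest trace is therefore multiphasic, with a faster drop from trimer breakup followed by a slower tail, heading below the intact-trimer baseline. A single exponential will leave systematic residuals and overestimate the off-rate. Two exponentials will fit better despite homogeneous Fab, and the slow rate may approach 10⁻⁴ s⁻¹ without being purely epitope release. A TNF-α electrode given only buffer will reveal the shedding, while tethering single-chain TNF-α, after confirming normal binding, should isolate the true off-rate.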